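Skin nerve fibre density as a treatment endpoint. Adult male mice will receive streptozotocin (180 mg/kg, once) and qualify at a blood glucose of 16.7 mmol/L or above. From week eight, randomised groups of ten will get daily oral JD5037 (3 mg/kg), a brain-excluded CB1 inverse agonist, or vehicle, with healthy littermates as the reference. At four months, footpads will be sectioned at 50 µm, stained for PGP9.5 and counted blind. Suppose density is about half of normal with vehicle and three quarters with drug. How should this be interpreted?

I'll start with sizes. If healthy footpads carry roughly 40 fibres per millimetre, vehicle gives 20 and drug 30. That gap is well above a plausible counting error of a few fibres.

What could run out first is the mice. This dose destroys most β-cells, and four months of severe diabetes can bring wasting and deaths. But even selectively losing the worst two of ten would shift a mean by only about two fibres, assuming a spread of six. Attrition would have to be heavy and lopsided to produce ten.

Could the drug simply be easing the diabetes? Peripheral CB1 blockade improves insulin sensitivity, but little insulin remains here, and dosing starts long after the β-cells died. I'd expect glucose to stay around 25–30 mmol/L in both groups, whereas halving the nerve deficit would probably need a substantial fall, obvious in glucose or HbA1c records.

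Then I compare rates. Fibre loss can appear within roughly four to eight weeks, while terminals can regrow through the thin epidermis within weeks, so two months of dosing allows either protection or repair. If density was 30 at week eight, the drug halted loss; if it was 20, fibres returned. A terminal count can't distinguish these.

I'd read this as a real, partial benefit: JD5037 left about half the diabetic fibre deficit, consistent with peripheral CB1 blockade and probably without major glucose correction. Claiming regeneration would need a week-eight group, and claiming better sensation would need functional testing.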